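Why can't careful follow-up rescue a screen? In searches of bacterial extracts for proteins binding the messenger pppGpp, selective binders can land just under the cutoff, probably because other nucleotide-binding proteins add background. Follow-up restricted to hits never meets them. I take from this that effort spent on survivors cannot repair a selective first cut.

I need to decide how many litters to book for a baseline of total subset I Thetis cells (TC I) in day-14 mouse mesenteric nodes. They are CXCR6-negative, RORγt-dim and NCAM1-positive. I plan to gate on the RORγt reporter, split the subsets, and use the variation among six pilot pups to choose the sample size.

My first cut also depends on a marginal signal. Dim TC I are my overlooked binders, and extra litters are my follow-up: they would only tighten the interval around a mean that is too low.

At this age and site, about 40–50% of TC I show no reporter signal, and most of those escape RORγt fate mapping as well. I must therefore change the gate before the pilot. I'll count all live, single, CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, ignoring RORγt until afterwards, when roughly 50–60% should prove positive. Then I'll draw the pilot pups from several litters and base the booking on variation in those totals.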